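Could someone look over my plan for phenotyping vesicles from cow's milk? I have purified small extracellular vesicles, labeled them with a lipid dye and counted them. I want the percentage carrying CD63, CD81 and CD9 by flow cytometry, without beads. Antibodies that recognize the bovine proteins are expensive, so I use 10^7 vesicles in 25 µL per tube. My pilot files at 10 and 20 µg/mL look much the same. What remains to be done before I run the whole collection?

You still need to vary volume and vesicle number for each marker. A flat titration at one volume does not prove complete labeling. CD63 positivity can be roughly fourfold lower in 25 µL than in 100 µL and barely respond to doubled antibody, while CD81 and CD9 are unaffected.

1. For 10^7 vesicles, start CD63 at 10 µg/mL in 100 µL, CD81 at 5 µg/mL in 25 µL, and CD9 at 2.5 µg/mL in 25 µL. Concentration in µg/mL times volume in µL gives nanograms, so you need 1,000, 125 and 62.5 ng.
2. Cross 2.5–20 µg/mL of each antibody with 2.5 × 10^6 to 10^7 vesicles, in both 25 and 100 µL. Include isotypes at every concentration, because background can rise with dose.
3. Incubate for 45 minutes at room temperature, mixing in the dark.
4. Remove free antibody with a 300 kDa filter. Alternatively, fix with 4% paraformaldehyde for 30 minutes and wash at 500 × g for 20 minutes, counting before and after to verify recovery at this unusually low speed. Fix only after staining, since fixing first can lower apparent CD63 and raise CD9.
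5. Trigger on the lipid dye, keep aborted events below 5%, and confirm that counts scale with dilution. Positives should vanish with detergent and be rare in antibody-only tubes.
6. Select the cheapest condition where extra antibody, extra volume and fewer vesicles all leave the percentage positive no higher. Intensity is an unreliable guide.
7. To save money, try cutting vesicles and volume together, and confirm agreement with the larger reaction.

These starting values rest on one melanoma line and one antibody per marker, so your grid must decide for milk. Overnight staining and volumes above 100 µL are untested, and even 100 µL may leave some CD63 unlabeled.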